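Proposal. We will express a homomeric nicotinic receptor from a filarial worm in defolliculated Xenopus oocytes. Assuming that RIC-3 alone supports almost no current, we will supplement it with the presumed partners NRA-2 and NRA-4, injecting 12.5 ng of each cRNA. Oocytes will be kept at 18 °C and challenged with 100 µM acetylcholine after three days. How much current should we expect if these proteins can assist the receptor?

Review. Your forecast depends on two additions made at once, with neither observed alone. Even when components cooperate in their native setting, supplying them in excess, without their usual companions, may disrupt the process they serve. Their joint effect cannot be obtained by summing their benefits.

Your NRA proteins could be such an incomplete set, interfering with receptor assembly, although the extra RNA could also simply burden translation. You may therefore see only a few nanoamperes, or nothing, even if either protein alone would give tens. You would then report that neither assists the receptor when both can. The pair does improve some related receptors that already work, but that is no assurance for a nearly silent one.

Combining useful helpers can shrink the current, and presumed partners are no exception. Please rewrite the paragraph around receptor plus RIC-3, compared with that baseline plus NRA-2, plus NRA-4 and, as another candidate, plus EMC-6. Keep your RNA amounts and include a proven relative as a positive control. Because these currents vary widely, record 12 to 15 oocytes per group on the same day. Repeat the strongest group in a fresh batch, and adopt the NRA pair only if it outperforms that group.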